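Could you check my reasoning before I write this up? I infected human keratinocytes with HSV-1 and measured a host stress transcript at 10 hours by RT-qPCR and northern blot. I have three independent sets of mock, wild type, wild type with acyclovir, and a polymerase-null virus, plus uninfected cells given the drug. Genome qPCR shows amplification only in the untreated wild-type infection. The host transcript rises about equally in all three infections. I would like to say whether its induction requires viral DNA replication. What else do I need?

A virus that cannot copy its genome has fewer templates and usually makes far less RNA. This matters when polymerase blocks abolish a host response, because the loss could reflect either the missing replication or the lower viral expression. In that case, you would add a nonreplicating virus that still transcribes abundantly, such as an ICP4 mutant, and compare total viral RNA against spike-ins.

Your transcript, however, rises under both blocks. Whatever expression those infections lost, they still induced the response, so there is no disappearance to explain. The ordinary reading is right, and you can finish with the samples you have.

1. Document the blocks. Plot viral genomes relative to a single-copy host gene, showing that neither blocked infection rose above input in the same experiments that supplied the RNA.

2. Calculate induction against the matching control. Compare the acyclovir infection with drug-treated uninfected cells, and the other infections with mock. Use a reference RNA that you have confirmed stays steady, since HSV-1 depletes many housekeeping messages.

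3. Show each of the three replicates, with an estimate of uncertainty, so that readers can see that induction under each block is reproducible.

4. Put the northern blot beside the RT-qPCR as a second assay, and check that the band has the expected size.

5. State that viral genome replication is not required for induction of this transcript in keratinocytes at 10 hours, at the infectious dose you used.

Keep the claim to that scope. These data do not identify the trigger, which could be entry, an incoming virion component, or a viral product made before replication. They also leave room for replication to contribute at other times or doses. You do not need a panel of regulatory mutants or spike-in sequencing to answer the question you asked.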